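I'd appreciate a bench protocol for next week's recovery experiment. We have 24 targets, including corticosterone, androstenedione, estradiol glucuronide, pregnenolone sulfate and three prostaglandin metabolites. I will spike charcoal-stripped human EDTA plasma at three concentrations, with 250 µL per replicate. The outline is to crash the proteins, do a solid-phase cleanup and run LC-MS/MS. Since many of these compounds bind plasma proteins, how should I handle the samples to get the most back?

Put a brief proteinase K digestion ahead of the crash. It raises recovery of these classes from spiked, stripped plasma. The familiar answer to protein binding, adding phosphoric acid, lowers their recovery in this workflow, so leave it out.

The enzyme may release analytes that would otherwise go down with the protein, or the gain may come from the calcium and warm agitation. You get the benefit either way by following these steps.

1. Combine each 250 µL spiked replicate with 10 µL internal standards at 50 ng/mL. Mix for 5 minutes at 4 °C.
2. Pipette in 5 µL proteinase K at 20 mg/mL and 5 µL 0.25 M calcium chloride. Digest for 15 minutes at 37 °C, shaking at 2000 rpm. Finish this before adding any precipitant.
3. Crash with 125 µL 0.1 M zinc sulfate and 250 µL cold methanol. Shake at 1200 rpm for 10 minutes and spin at 3220 × g for 10 minutes, both at 4 °C.
4. Transfer 375 µL supernatant into 225 µL water. This gives about 25% methanol, which matters because a stronger solvent weakens retention of your polar targets.
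5. Condition 10 mg HLB sorbent with 500 µL acetonitrile followed by 500 µL water, and load the sample.
6. Wash with 500 µL water and then 500 µL 5% acetonitrile. Elute with 500 µL acetonitrile.
7. Evaporate under nitrogen at 45 °C and redissolve in 100 µL methanol/water (2:3).

Don't substitute MTBE extraction or MAX sorbent, since both lose conjugates. With HLB, expect each class to average roughly three quarters recovery or better.

For your reference samples, take unspiked plasma through the same steps and add the equivalent spike afterward, allowing for the fraction of supernatant transferred. Run all three concentrations with digestion and without acid, and calculate recovery from their peak areas against those references.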